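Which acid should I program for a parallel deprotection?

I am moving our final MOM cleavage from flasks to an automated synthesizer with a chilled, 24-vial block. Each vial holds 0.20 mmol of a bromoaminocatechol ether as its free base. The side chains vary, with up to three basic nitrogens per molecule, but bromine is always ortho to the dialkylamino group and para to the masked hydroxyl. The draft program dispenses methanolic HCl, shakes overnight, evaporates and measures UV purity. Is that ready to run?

Bromination of very electron-rich rings can be reversible in acid, whether in a vial block or a flask. With HCl, your substitution pattern risks both debromination and replacement by chlorine, and the chloride may hide under the product's UV peak. With HBr, the released halogen is Br₂, which can restore the product.

Dissolve each sample in 2.0 mL of dry methanol and cool to −60 °C. Slowly dispense 60 µL of acetyl bromide, about 4 equivalents, with venting and fume extraction, because HBr generation is exothermic. Use compatible lines free of residual HCl, and omit electron-rich scavengers. Mix cold for 30 minutes, then at room temperature for about 12 hours. Confirm conversion and evaporate directly to the hydrobromides.

Add mass detection to your purity check. Relative to each product's ⁷⁹Br ion, look 78 units lower for debromination and 44 lower for a 3:1 chlorine pair. Determine salt composition by halide analysis before calculating yields.

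The evidence is narrow and the mechanism unproven, so run a few representative vials first.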